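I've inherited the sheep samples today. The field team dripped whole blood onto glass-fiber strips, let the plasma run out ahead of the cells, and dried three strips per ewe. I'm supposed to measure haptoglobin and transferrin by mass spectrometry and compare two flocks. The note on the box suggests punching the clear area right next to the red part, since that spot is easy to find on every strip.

That punch would sit within 5 mm of the red cells, where protein yield per area can be almost double that farther along. I'll remove that band and extract one full-width piece spanning 5 to 20 mm, where the decline is gentler. If replicates show all proteins shifting together, I'll multiply by mean total protein over that strip's total, keeping raw values because the flocks could truly differ in total protein. These distances have only thin, human support, so I'll first check consecutive 5 mm sections from spare sheep strips.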